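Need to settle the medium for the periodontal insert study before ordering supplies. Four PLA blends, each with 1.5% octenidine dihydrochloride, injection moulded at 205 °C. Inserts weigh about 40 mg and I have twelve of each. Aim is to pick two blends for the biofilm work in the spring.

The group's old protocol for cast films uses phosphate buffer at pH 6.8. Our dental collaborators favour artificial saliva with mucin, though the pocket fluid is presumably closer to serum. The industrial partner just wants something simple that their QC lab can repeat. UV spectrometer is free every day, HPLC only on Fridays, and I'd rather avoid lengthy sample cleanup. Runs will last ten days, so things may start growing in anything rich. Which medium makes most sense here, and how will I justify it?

I'd use 2 wt% Tween 20 in 10 mM HEPES (20 g plus 980 g), adjusted to pH 7.4 at 37 °C. Near 220 °C, octenidine dihydrochloride can become poorly water-soluble though still active, possibly by losing HCl, so plain buffer could hide differences between blends. This medium is easy for QC to repeat and should stay clean for ten days if sterile filtered and handled aseptically.

The effect is uncertain at 205 °C, so before ordering in bulk, heat some drug to mimic your compounding and moulding. Check whether about 1 mg/mL dissolves at 37 °C with and without Tween. Skip Tween if buffer suffices, and try more volume or dilute Tris if neither does.

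Your justification is that this test ranks blends, at a pH reasonable for pocket fluid, though Tween probably overstates delivery there. Mucin and serum bind octenidine, interfere in the UV and encourage growth. The old pH 6.8 buffer is closer to saliva, and phosphate or added salt may reduce octenidine's solubility.

Run six inserts per blend, plus three without Tween, each in 2 mL with gentle shaking, replacing the medium at 2 and 6 hours, then daily. Each holds 0.6 mg, so 1% release gives 3 µg/mL. PLA may release slowly, so lengthen the intervals if readings are low.

Read near 281 nm with standards in each medium and drug-free PLA blanks if available, since Tween can absorb there. Cross-check a few samples by HPLC on Fridays. Confirm that dilute standards survive in your tubes at 37 °C, because octenidine sticks to surfaces. Try polypropylene first and avoid filtering samples.

Finally, use spare inserts from the leading blends for a short antimicrobial test with serum present, which addresses your collaborators' concern about realism before the biofilm work.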